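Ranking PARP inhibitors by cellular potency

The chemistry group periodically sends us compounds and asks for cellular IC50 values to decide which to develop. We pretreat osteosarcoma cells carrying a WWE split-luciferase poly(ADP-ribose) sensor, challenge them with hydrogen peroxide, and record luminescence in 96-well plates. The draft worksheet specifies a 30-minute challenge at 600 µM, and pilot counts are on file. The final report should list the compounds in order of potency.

Set the peroxide dose before fitting any inhibition curves. The sensor responds over approximately 12.5–50 µM, and stronger challenges depress its light output even when PAR persists. At 600 µM there may be little induced signal left to inhibit, so repeat the pilot as follows.

1. Plate the sensor line and a matched control bearing the nonbinding R163A mutation in the WWE domain of its N-terminal fragment. Use T2A-linked vectors to keep fragment levels similar. Allow about eight wells per condition, with 5,000–20,000 cells per well, and grow overnight.
2. Without inhibitors, expose both lines to vehicle or a twofold peroxide series spanning about 3–200 µM for 30 minutes. The quoted ceiling has support from just one cell line, so your conditions need their own curve.
3. Replace the medium with medium containing 150 µg/mL D-luciferin and read four minutes later. Keep this interval constant so plates can be compared.
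4. Calculate F = mean treated luminescence / mean vehicle luminescence within each line. This removes differences in baseline brightness.
5. Select a challenge at which sensor F is still climbing and mutant F remains near one, probably 25–50 µM. Every potency estimate depends on this choice.
6. Confirm that a reference PARP inhibitor reduces the signal and that blocking PARG, which degrades PAR, increases it. These checks tie the light to PAR turnover.
7. Run each compound's dilution series on both lines at the selected challenge, and compare F at every concentration. A decline in both means interference and must not count as PARP inhibition, or a compound that merely dims luciferase could rank first.
8. Fit sensor F against log concentration over the range where the mutant stays flat. Report the concentration halfway between the plateaus as the IC50. If interference hides a plateau, leave that compound unranked until it has been tested with a readout that does not use luciferase.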